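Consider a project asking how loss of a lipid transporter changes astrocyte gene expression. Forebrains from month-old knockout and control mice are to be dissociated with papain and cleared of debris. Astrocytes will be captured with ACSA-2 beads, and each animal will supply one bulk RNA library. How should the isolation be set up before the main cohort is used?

Do not assume that the eluate is pure. At this myelinating age, about a third of its cells can carry the oligodendroglial marker O4, and unequal contamination can mimic differential expression. Passing the suspension over a column with anti-O4 beads, then selecting astrocytes from the flow-through, removes most O4 signal, though myelin transcripts can remain. The size of both effects rests on little data. Therefore stain a pilot eluate from each genotype for O4, counting live, nucleated single cells, and deplete first if positive cells are common or differ between genotypes.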